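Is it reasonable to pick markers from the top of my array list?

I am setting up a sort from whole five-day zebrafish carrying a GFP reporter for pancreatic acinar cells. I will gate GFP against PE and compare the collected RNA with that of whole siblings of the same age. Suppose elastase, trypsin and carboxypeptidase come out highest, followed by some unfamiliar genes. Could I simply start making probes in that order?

Yes, that is a sensible order for your cells.

Those enzymes would be a warning if you were sorting something unrelated to the pancreas. When neuromast and olfactory accessory cells from whole larvae are compared with mixed-stage animals, pancreatic transcripts can occupy the top of the list while real markers sit a hundred or more places below. Someone in that position should check elastase against larvae of matching age and search much further down.

Your reporter, however, labels acinar cells, whose job is to make digestive enzymes. Elastase, trypsin and carboxypeptidase are true markers of your target, so finding them first would be evidence that you had collected what you wanted. Adjusting the gate to reduce elastase would work against you, and removing the viscera would discard your cells.

Normalise as usual, check agreement between replicates and rank by enrichment. Use one of the familiar enzymes as a positive control for whole-mount in situ hybridization, then make probes for the unfamiliar genes from the top downwards.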